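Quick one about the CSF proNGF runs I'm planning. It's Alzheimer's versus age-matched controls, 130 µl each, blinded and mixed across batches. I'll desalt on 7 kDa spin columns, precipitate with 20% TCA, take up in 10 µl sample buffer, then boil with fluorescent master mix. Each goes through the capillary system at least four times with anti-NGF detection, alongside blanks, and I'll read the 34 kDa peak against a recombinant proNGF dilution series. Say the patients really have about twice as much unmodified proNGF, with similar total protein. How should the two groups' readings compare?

Let's follow the proNGF from 130 µl of CSF. In the tube, some can stick to plastic or be cleaved to mature NGF, but with matched, cold handling we have no reason to expect much group difference. On the desalting column it is well above the 7 kDa cutoff, so it passes through while salts stay behind, with some loss to the resin.

Next comes TCA, where it could stay in the supernatant, leave with a fragment of pellet, or fail to redissolve. We have roughly 50 µg of total protein acting as carrier, so trace proNGF should come down with the bulk. Brief cold acid unfolds it but should barely cut the backbone or strip sugars from heavier forms, so little should leave or join the 34 kDa pool. Boiling denatures it anyway. We probably won't achieve the nominal 13-fold concentration, but to erase a twofold difference, recovery in patients would have to be half that in controls. With similar total protein and mixed batches, that is unlikely.

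In the capillary, mature NGF runs lower and heavily modified forms run higher, so our peak leaves them out. What remains has to be immobilized and bound by antibody. We are loading a few mg/ml of protein, mostly albumin, which could reduce capture relative to clean recombinant standard. Again, both groups carry a similar load, so this mainly shifts the absolute number. Saturation or a peak near the blank could distort the ratio, but our dilution series and blanks let us check that we are in range.

We should therefore see patients reading about twice as high as controls at 34 kDa. The shared losses cancel in the ratio, although back-calculated CSF concentrations will probably be underestimates unless we correct them with a spike carried through the whole preparation.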